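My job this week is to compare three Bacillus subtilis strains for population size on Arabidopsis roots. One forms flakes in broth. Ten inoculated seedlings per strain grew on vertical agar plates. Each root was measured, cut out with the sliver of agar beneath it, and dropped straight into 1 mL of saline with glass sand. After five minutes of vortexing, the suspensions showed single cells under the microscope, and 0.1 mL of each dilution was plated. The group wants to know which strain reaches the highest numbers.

The flaky strain makes me pause. On seedlings grown in liquid, an aggregating Bacillus can build a bulky coat that mostly falls away during rinsing. Its count then comes out too low, because those cells leave with the waste. That would call for gentle dips, pictures before and after, and a test of movement onto a fresh seedling.

Was anything thrown away here? These roots were never rinsed. Each went into its tube with the underlying agar, so whatever came loose stayed in the sample. The microscope also showed single cells, so clumps and chains are not hiding several cells behind one colony. I can use the counts as they stand.

With these volumes, CFU/mm = colonies × dilution factor × 1 mL ÷ (0.1 mL × root length in mm). I will take logs, check that the variances are similar, and compare strains by analysis of variance, allowing for any seedlings that shared a plate. The highest mean, with its uncertainty, answers the group's question.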